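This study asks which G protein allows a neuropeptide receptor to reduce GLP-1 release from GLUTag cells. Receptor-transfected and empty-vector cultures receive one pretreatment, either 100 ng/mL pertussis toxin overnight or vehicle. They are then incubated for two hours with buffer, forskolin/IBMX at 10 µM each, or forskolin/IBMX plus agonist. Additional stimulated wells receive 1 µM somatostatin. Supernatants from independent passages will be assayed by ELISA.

Forskolin/IBMX will be retained as the stimulus. It confounds experiments using the Gq inhibitor YM-254890, which suppresses the evoked secretion on its own. Here the only inhibitor is pertussis toxin, which spares that response, so the standard analysis applies.

For each passage and pretreatment, we will compute 100 × (stimulated secretion with agonist / stimulated secretion without agonist − 1) and report raw concentrations alongside. Relief of somatostatin's inhibition will confirm that the pretreatment worked. Weaker agonist-driven inhibition after pertussis toxin will be read as support for Gi/o involvement.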